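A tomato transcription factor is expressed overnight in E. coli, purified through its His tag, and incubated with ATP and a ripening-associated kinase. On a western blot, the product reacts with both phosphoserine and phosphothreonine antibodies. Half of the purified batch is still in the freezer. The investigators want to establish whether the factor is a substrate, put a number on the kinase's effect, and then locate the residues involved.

Follow the protein's history. It first sits in bacteria, whose kinases can phosphorylate serine, threonine and tyrosine, so it needs no kinase domain to arrive modified. Call this phosphate per molecule B. The assay then adds K.

An antibody detects both. For substrate amount M and detection factor c, the unsaturated signal is approximately

S = cM(B + K).

A strong band is therefore possible with K = 0. To isolate K, run a no-kinase reaction on the same blot, giving S₀ = cM₀B. Then

S/M − S₀/M₀ = cK.

B cancels only if it is equal in both lanes, so both must contain the same batch. Phosphatase cannot be trusted to make B zero, because some phosphate may resist it. Calculate the difference for each band, and accept it only if it is reproducible and requires ATP and active kinase.

Phosphopeptides reflect the same sum. Map treated and untreated samples together, searching all three residues, and credit only sites that appear or increase.

How often B matters is unknown. If untreated protein gives no signal, ordinary controls suffice.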